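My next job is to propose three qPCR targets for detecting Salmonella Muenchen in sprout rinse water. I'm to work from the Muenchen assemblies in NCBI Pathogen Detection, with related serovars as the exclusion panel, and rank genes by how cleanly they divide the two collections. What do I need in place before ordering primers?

I'll rerun SeqSero2 on both collections before ranking a single gene. It feels redundant, since the stored names came from SeqSero2, but I should expect some 5% of the Muenchen assemblies to get another call, mostly Valdosta. If I require a target to cover those, I could end up favouring one that also detects Valdosta.

A changed call alone won't justify renaming. I'll first look for mixtures, then see where those genomes fall among references in antigen gene and whole-genome trees. Meanwhile, only reproducible Muenchen calls go into my target collection.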